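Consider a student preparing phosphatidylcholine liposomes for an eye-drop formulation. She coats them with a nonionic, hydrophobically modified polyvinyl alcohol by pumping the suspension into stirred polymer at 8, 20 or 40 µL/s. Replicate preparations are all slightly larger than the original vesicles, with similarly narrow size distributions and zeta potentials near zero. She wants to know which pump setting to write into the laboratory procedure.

The polymer carries no charge, so adsorption cannot create two oppositely charged populations of vesicles. This determines how the comparison should be read. When a charged polymer reverses the charge of a liposome, gradual feeding probably allows coated particles to capture bare newcomers. Several slow rates may then agree because all cause aggregation, and a rapid injection must be tested. The student's system lacks that attraction, and her results can be taken at face value.

She should subtract the uncoated diameter from each coated diameter, then compare the differences among settings with the scatter among replicate preparations. She should treat the polydispersity index in the same way. If the settings agree within that scatter and meet her specification, 40 µL/s is a sensible choice because it saves time. Addition time equals volume divided by rate, so 2 mL will take 50 seconds.

Zeta potential says little about adsorption when both components are neutral. The size increase is more informative, and electron microscopy provides the routine check for clusters.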